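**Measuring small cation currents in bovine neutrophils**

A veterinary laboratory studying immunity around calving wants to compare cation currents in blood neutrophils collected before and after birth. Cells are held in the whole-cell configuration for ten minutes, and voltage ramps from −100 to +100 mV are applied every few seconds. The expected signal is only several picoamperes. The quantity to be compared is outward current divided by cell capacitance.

Such a measurement should include an anion channel blocker or use perforated patch. Chloride replacement and a mildly hypertonic bath may seem sufficient, but in mouse and human neutrophils, dialysis itself opens the LRRC8A channels usually associated with swelling. Even gluconate permeates them, about one sixth as well as chloride, and aspartate or methanesulfonate cannot be assumed safer. Bovine cells may differ, and the need for a blocker in gluconate rests on qualitative evidence, so the final check below is essential.

1. Choose the configuration. Amphotericin perforated patch leaves the anion current essentially inactive. However, it prevents delivery of chelators or messengers, and the NADPH oxidase may activate spontaneously.
2. For conventional recording, substitute gluconate for most internal and external chloride. Hold pipette ionic strength near 150 mM, using I = ½Σcz², where c is each ion's concentration and z its charge. Replacing salt with sugar strengthens the unwanted current.
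3. Add 100 µM NPPB to every bath solution. DCPIB at 10–20 µM is an alternative. Tamoxifen is unsuitable because it acts slowly and later makes cells leaky.
4. Confirm that the blocker leaves the cation current intact, preferably in perforated patch.
5. Inhibit proton current with 100 µM free Zn²⁺, which does not remove the anion current. Increase total zinc and calcium to offset binding by gluconate.
6. Follow pilot cells for all ten minutes. Watch for a growing, outwardly rectifying component that activates instantly, has no tails and sags during steps beyond about +90 mV. A lack of sag does not exclude it.
7. Replace bath gluconate with chloride at constant free divalent concentrations, correcting for junction potentials. If outward current increases, block is incomplete. Establish that the residue in gluconate is small beside the signal before comparing animals.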